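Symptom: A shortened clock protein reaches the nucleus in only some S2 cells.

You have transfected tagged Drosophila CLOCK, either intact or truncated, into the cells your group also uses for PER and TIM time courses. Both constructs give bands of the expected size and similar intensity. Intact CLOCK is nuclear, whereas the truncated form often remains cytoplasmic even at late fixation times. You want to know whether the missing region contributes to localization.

The cargo here is CLOCK, which stays nuclear even when importin α1 is depleted. Scarcity of that importin can make PER and TIM enter slowly and incompletely in some sublines, which is why their assays call for a test with and without it. It does not explain your result, particularly with intact CLOCK entering normally. Proceed with ordinary mapping. Blind-score at least 100 cells per construct as nuclear, uniform or cytoplasmic, and repeat the transfection. If the difference holds, conclude that the region contributes to nuclear localization, and narrow it with smaller deletions.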